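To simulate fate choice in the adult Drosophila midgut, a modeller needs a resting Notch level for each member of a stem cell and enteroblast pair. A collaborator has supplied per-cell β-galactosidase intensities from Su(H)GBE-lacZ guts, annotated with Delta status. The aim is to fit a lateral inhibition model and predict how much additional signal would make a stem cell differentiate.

Base the fit on new E(spl)mβ-lacZ measurements, with a Notch-depleted baseline. The reason follows from how activity becomes fluorescence.

Let measured intensity be y = b + f(a), where b is background, a is Notch activity and f is the reporter's response. For Su(H)GBE-lacZ, f is indistinguishable from zero at the low activity found in stem cells. Resting and fully inactive cells therefore give the same y. A fit could set resting activity to zero and misjudge the distance to differentiation.

Separating those states requires a reporter that responds in this range. The mβ line generally does, while staining enteroblasts far more intensely.

To isolate f(a), classify progenitors by Delta, average intensity within shrunken three-dimensional masks, and subtract the median of comparable reporter-free cells. To approximate f(0), repeat after Notch RNAi in adults, confirming that stem cells drop to about background. Check normal stem cells lacking bright neighbours too, since stray light could imitate a response.

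The shape of f remains unknown, and β-galactosidase accumulates over time. Constrain the model to the ordering depleted < stem cell < enteroblast, and test its predictions across several plausible response curves.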